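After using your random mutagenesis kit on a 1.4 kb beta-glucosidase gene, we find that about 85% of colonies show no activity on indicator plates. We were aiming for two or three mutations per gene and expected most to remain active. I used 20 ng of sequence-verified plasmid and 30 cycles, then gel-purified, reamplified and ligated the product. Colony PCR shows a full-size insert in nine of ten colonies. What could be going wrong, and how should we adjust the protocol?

Your mutation rate is most likely too high. If the 20 ng refers to whole plasmid, you had only about 5 ng of target, and low input means more doublings and more mutations. Sequence ten random clones, and clone an unmutagenized insert alongside, to distinguish these causes:

1. Overmutation will show as well over three changes per gene. Try 100, 300 and 750 ng of target, counting only the gene, for 20 to 25 cycles. Skip reamplification, which adds more mutations if done with the mutagenic enzyme. For more DNA, pool reactions or use about ten proofreading cycles. Digest with DpnI and gel-purify to remove the extra parent plasmid.
2. A cloning or expression problem will leave many control colonies inactive too. Colony PCR can miss reversed inserts and junction frameshifts, so read both junctions, check the primers and clone directionally. If the original expression plasmid also looks negative, check the inducer and indicator plates.
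3. The enzyme or screen may be unforgiving if clones carry only two or three changes, different in each, and the control works. Incubate longer to reveal weak activity, or aim for one or two mutations.
4. Less likely, one damaging mutation dominates the library, and most inactive clones will share it. An early PCR error, or a template variant too rare to show by Sanger, can become common during amplification or cloning. Remake the library from a fresh, verified single-colony prep, pooling several independent reactions.

Cut bands under blue light, since UV damages DNA. Plate a small pilot from each condition and scale up the one with roughly 50 to 70% active colonies, as losing a third to a half is normal at your intended rate.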